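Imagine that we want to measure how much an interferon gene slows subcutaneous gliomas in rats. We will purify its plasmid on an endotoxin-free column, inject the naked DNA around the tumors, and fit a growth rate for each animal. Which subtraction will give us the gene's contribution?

The instinct is to subtract the treated rate from the saline rate, r. But if the preparation slows growth by b and the gene by g, additive effects give a treated rate of r − b − g. That subtraction yields b + g.

Identically prepared empty vector gives r − b, so subtracting from that isolates g.

In mouse B16F10 melanoma, b is appreciable for EndoFree pcDNA3.1 below 0.1 EU/ml, and minimal for Triton X-114-extracted vector. For rats this is unproven, so compare empty vector with saline. If it slows growth, extract both plasmids before invoking CpG motifs.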